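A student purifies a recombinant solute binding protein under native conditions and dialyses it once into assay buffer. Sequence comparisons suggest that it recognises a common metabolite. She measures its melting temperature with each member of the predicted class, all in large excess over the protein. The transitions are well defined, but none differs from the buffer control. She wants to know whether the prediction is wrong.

Question 1. Does the large excess make her negative result safe?

It does not. The protein may have retained ligand from the expression host. In theory extra ligand should still stabilise it, yet such a preparation can give no response and then gain around 10 °C with the same compound after thorough stripping.

Question 2. Why might her dialysis have been insufficient?

Released ligand rebinds before it can leave. The free fraction is approximately KD/(KD + [empty protein]). With a KD of 0.2 µM and 20 µM empty protein, only about 1% is free, so removal is about a hundred times slower.

Question 3. What should she do before doubting the prediction?

Above all, she should dialyse through four well-agitated buffer changes and repeat the identical panel, using 20–40 µM protein and 1–2 mM compounds. Failing that, she should unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, verify cooperative melting and retest. Recovery is documented for only a few proteins and is not assured. Mass spectrometry can test whether hers is occupied.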